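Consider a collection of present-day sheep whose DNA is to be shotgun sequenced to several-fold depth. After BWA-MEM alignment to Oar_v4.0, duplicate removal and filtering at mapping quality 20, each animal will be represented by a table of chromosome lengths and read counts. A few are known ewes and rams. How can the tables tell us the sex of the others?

A chromosome's read count reflects its length, its copy number and the fraction of its reads that get counted. Dividing count by length gives a density, d, and removes the first factor. Define Rx = dX / mean(d1, …, d26). Since autosomes come in pairs, Rx should equal c for ewes and c/2 for rams, where c is the counting efficiency of X relative to the autosomes.

Human cutoffs of 0.80 and 0.60 presume that c is close to one. With this processing, however, ewes fall about a quarter short, near 0.75, and rams about a sixth short, just above 0.4. The roughly twofold separation survives, but a typical ewe fails the female test.

It follows that the boundaries should come from measured positions. Plot the known animals among the others and find the gap. To allow for scatter, calculate SE = SD(dX/d1, …, dX/d26)/√26.

If the controls show the lowered values, a reasonable first rule is XX when Rx − 1.96 × SE > 0.65 and XY when Rx + 1.96 × SE < 0.50, with no call otherwise. Adopt it if it recovers the known sexes.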